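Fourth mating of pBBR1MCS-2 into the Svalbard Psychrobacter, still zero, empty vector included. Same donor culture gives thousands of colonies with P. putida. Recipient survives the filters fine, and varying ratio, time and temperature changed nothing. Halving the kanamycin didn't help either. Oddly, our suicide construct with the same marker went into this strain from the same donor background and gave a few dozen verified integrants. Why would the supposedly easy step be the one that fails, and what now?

Most likely pBBR1 does not replicate in this isolate. Despite its broad host range, it can fail in Psychrobacter, though results are mixed and it works in at least one strain. Your integrants show that transfer and selection work, and a suicide construct never has to replicate. Less likely are restriction of sites specific to pBBR1MCS-2, or incompatibility with a resident plasmid. I would stop adjusting the mating.

1. Switch to a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR, or add a Psychrobacter plasmid's rep gene, promoter and origin to pBBR1MCS-2. Mate it empty beside plain pBBR1MCS-2, running the suicide construct as a positive control. Colonies with the shuttle but not the plain vector implicate replication. Recover intact plasmid and check retention before cloning. An RSF1010 derivative with the same marker is another option.
2. To test the cause further, clone your proven homology region into pBBR1MCS-2. Recovering only integrants shows that the backbone gets in but cannot maintain itself. Another zero makes restriction more likely, in which case methylome sequencing can identify sites to remove.
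3. Check the genome for a resident plasmid with a rep gene related to either vector's, and choose an unrelated replicon if you find one.

If you only need complementation or a reporter, go straight to integrating it at a neutral site with your working suicide vector, using about 1 kb of homology per arm. A few dozen integrants is plenty, and a stable single copy often makes the better experiment.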